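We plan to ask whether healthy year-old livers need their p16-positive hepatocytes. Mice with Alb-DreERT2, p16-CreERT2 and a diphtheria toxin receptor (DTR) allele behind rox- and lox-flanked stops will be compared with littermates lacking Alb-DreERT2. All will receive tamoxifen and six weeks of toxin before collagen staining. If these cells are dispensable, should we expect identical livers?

Most people would worry about altering the p16 locus, but both groups carry that knock-in.

I would look at the large population you are counting as switched off. Disabled things often retain a little activity, which a sensitive response magnifies. An overexpressed adrenaline receptor with an "uncoupling" mutation still gives a substantial calcium signal, probably because very few surface receptors suffice.

After tamoxifen, ordinary hepatocytes in your experimental mice will have only the lox stop left, while those in controls keep both. Traces of DTR could make some of them vulnerable. So your experimental livers may scar more even if p16-positive cells are dispensable, and you would wrongly call those cells protective. Without added injury, this is a suspicion to test.

In CCl4-injured liver, weeks of toxin can add mild fibrosis with only the broad driver and DTR, so make Alb-DreERT2 plus DTR, without p16-CreERT2, your control, and give it both tamoxifen and toxin. First pilot that genotype for all six weeks, with and without toxin, measuring ALT, cell death and collagen. If the background approaches the effect you hope to detect, shorten the course or change systems.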